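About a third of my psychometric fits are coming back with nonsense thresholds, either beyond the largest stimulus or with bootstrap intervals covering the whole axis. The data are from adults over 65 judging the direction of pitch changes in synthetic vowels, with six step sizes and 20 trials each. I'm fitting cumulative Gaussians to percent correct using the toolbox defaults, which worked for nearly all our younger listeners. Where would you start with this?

My best bet is that many older listeners never approach ceiling within your six steps, leaving the fit to extrapolate. Plot the raw proportions with the fitted curves, since the shapes separate the main causes.

If accuracy is still climbing at the largest step, the range is too narrow. Add two or three larger steps, spaced logarithmically, or place each person's levels using a short adaptive run.

If it plateaus at 80 to 90%, a lapse rate fixed near zero may be distorting the fit. Let it vary up to about 0.2, with a prior favouring small values. Also check that the lower asymptote is fixed at 0.5 for a two-choice task, and fit against log step size.

If it stays near chance, the listener may hear the change but be unable to name its direction. Give practice with feedback on very large steps, and compare with an odd-one-out task. Scores well below chance suggest reversed responses, and splitting rising from falling trials will reveal a response bias. If each trial is a single glide, plot that split against base pitch and step size, since listeners may call any high sound "up", including a large fall.

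For the existing data, I'd fit a hierarchical model to both age groups, reporting out-of-range thresholds as greater than the largest step. Failing that, analyse trial accuracy with mixed-effects logistic regression. Keep these listeners in, because dropping the worst third would understate the age effect.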